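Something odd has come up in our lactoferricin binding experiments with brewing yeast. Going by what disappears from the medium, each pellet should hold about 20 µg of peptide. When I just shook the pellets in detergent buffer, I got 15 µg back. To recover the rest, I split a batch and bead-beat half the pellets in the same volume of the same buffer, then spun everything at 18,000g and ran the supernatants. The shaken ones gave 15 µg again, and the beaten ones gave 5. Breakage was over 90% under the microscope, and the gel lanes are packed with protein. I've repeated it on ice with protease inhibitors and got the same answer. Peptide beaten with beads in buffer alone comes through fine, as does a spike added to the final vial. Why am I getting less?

Most likely, breaking the cells exposed material that binds lactoferricin, and you are spinning the peptide out with it. Lactoferricin is strongly cationic and amphipathic, and lysis releases RNA, ribosomes, membranes and wall fragments. Shaking strips peptide from the surface while keeping most of that locked away. Your packed lanes show that ordinary proteins were extracted, but say little about this peptide.

The weaker possibilities are that soluble complexes are lost in any later cleanup, or that vacuolar proteases are escaping your inhibitors, although the identical result on ice argues against that. Your controls clear the beads and the final measurement, but neither exposes peptide to lysate before the spin.

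I'd do this next:

1. Re-extract the beaten pellets with 5 to 10 volumes of 50% acetonitrile containing 1% TFA for 15 to 30 minutes, spin and repeat. Try a parallel pellet in 1 M NaCl with your detergent buffer, keeping 6 M guanidine hydrochloride as the fallback. If your detergent is SDS, avoid guanidine, which precipitates it. Finding the missing 10 µg or so settles it.

2. Beat untreated yeast and add 20 µg of peptide either before the spin or to the cleared supernatant. Loss only from the first confirms binding to debris. Loss from both suggests soluble complexes or proteolysis, and rescue by boiling the lysate beforehand would favor proteolysis.

3. Add whichever extractant works to the whole lysate before spinning in future. Evaporate or dilute the acetonitrile, or desalt, as your assay requires, and take a standard through the same steps.

For routine work, I'd skip the beating and extract intact pellets two or three times, including a salt or acid wash. Also run a no-yeast binding tube and assay any pellet washes. Disappearance from the medium counts peptide stuck to plastic or degraded as bound, so your 15 µg may already be closer to complete recovery than it looks.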